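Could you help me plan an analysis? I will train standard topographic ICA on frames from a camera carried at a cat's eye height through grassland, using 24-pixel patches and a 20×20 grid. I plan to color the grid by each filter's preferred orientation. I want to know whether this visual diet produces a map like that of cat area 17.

The colored patches arise because training places filters with correlated energies near one another on the grid. Nothing requires the grid to follow image position throughout. With standard natural-image training, those domains vanish when units are drawn at their receptive-field centers. That is established for only one image database, so check for it in your footage before claiming a resemblance to cortex.

Fit a Gabor to each filter, dropping fits with normalized mean absolute error above 12.5%. Plot the fitted centers unsmoothed, colored cyclically by orientation modulo 180°. Compare neighbors' orientation similarity with repeated shuffles of orientations among those centers.

Missing global retinotopy is the likely cause of scrambling, but scatter and sparse sampling might suffice. So repeat the test on synthetic domains with your unit density and cat-like size and scatter. Real cortex isn't established to pass either, so scrambling alone cannot reject your model.

If the synthetic map doesn't clearly beat its shuffles, withhold judgment. If it does, proceed to the cat comparison only if your model clusters comparably.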